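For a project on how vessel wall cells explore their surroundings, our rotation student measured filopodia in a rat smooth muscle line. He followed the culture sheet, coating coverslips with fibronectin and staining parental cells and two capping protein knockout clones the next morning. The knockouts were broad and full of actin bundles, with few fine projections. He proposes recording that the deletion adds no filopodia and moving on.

My review is that he should try less adhesive surfaces first. Fibronectin can leave capping protein knockouts rich in stress fibers and adhesions while hiding their capacity to make filopodia. This happens in fibroblasts, but smooth muscle needs its own check. He should grow parent and clones side by side on untreated glass, poly-L-lysine and fibronectin, keeping serum equal. He should then ask whether the knockout minus parent difference in filopodia per cell rises as adhesion weakens, using live imaging to rule out retraction fibers. Until then, his negative result applies to fibronectin only.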